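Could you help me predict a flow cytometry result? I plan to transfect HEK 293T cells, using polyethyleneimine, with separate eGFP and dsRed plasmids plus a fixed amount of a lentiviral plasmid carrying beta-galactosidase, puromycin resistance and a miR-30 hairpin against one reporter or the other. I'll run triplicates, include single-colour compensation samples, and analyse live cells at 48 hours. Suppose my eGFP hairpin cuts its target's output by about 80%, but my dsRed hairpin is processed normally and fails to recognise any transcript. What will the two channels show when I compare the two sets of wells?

Green fluorescence in the eGFP-hairpin wells should be roughly 20% of that in the dsRed-hairpin wells, while red fluorescence should be about the same in both. On a two-colour plot, the transfected population will move down the green axis by about fivefold, with little movement along the red axis.

You might wonder whether the hairpin plasmid could dim the reporters through toxicity or competition for expression machinery. It could lower both somewhat, but both sets receive the same amount of the same backbone, and both hairpins are processed. That burden is shared and cancels in the comparison, so it cannot plausibly create a fivefold difference confined to green. Your ineffective dsRed hairpin serves as a well-matched non-targeting control.

Because co-transfected plasmids tend to enter the same cells, knockdown should be evident across most of the red-positive population. Compare green intensity within that gate. The percentage of green-positive cells may fall by much less than 80%, since bright cells can lose most of their signal and still remain above the threshold.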